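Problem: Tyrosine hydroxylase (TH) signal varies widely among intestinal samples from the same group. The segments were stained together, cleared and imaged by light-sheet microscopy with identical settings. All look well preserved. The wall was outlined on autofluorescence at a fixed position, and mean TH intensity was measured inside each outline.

Reconstruct each segment's surface in 3D and, blinded to group, inspect every side for steps where muscle ends. Outer muscle can peel off with the myenteric plexus, removing signal while the sample looks whole by eye and nearly so in micrographs. Display TH, check doubtful patches in slices, and keep only wall with complete myenteric and submucosal plexuses, even if it stains weakly.

Next, cut out bundles entering from the mesentery, identifying them by their course. Autofluorescence outlines can retain these bright axons, inflating the mean. Neither bias has been quantified, so compare trimmed and untrimmed values.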